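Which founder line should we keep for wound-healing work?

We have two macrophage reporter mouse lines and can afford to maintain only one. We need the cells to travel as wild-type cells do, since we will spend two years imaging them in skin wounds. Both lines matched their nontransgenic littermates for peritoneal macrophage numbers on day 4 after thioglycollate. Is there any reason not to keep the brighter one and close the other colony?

Keep both for now, because neither has yet been shown to migrate normally. A late count reflects arrivals and losses together, and poorly motile cells could be slow at both. Nobody knows how often that happens, but you can check your lines directly.

1. Set equivalence margins, and pilot your LPS to confirm that it clearly depletes wild-type lavage macrophages.
2. Give reporters and littermates 1 mL of 4% thioglycollate intraperitoneally.
3. On day 4, randomize each genotype to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS alone. Lavage four hours later. This is the crucial step, as the brief window gives entry little time to mask slow exit.
4. Obtain absolute numbers of live F4/80-positive macrophages, leaving out eosinophils.
5. Using geometric means, compute R = LPS count / PBS count. Regress log counts on genotype, treatment and their interaction, then exponentiate the interaction to get Q = reporter R / wild-type R. A Q above 1 points to impaired exit. A significant drop in just one genotype does not demonstrate a difference.
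6. Do transwells however those counts turn out, with about six mice per genotype. Seed 100,000 LPS-unexposed macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 underneath. Count the underside at 18 hours. Compare basal and stimulated values separately, because dividing by baseline can erase a general motility defect.

For 80% power, the lavage experiment needs roughly 32s²/(ln Q)² animals per arm, with s being your pilot's standard deviation of natural-log counts. If s is 0.3, ten per arm will detect a Q around 1.7.

Choose a line whose intervals fall within your margins in both assays, and let brightness break a tie. Reject one whose Q interval excludes 1 with a matching transwell result. Anything else remains unresolved. Adhesion, clotting, death and altered LPS sensing can all affect recovery, so follow up disagreements with viability, cytokine measurements or tracking of labeled cells to draining lymph nodes.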